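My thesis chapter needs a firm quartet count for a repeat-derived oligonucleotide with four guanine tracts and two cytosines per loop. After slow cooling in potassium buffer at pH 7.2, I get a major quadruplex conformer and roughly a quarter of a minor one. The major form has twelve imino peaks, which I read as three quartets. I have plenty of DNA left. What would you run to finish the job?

Take one folded sample through a pH series that reaches well below 6 before committing to three. Your loop cytosines may pair and rest on an outer quartet. Pairing lifts their pKa above the free value of about 4.2, and the resulting protonation exchange can flatten all four of that quartet's iminos around neutrality. Do not substitute a cold spectrum, since even subzero temperatures may fail to arrest the loop.

1. Enrich the major conformer. In 20 mM potassium phosphate with 30 mM KCl, try fast and slow cooling at about pH 5.8 and 7.2, and keep the cleanest preparation. Extra salt can add broad background after an acidic quench.

2. Measure that preparation at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. This is the decisive step. Never reanneal along the way, or you will be comparing different mixtures.

3. Check conformer ratios from resolved aromatic peaks each time. Iminos that fade and reappear within a persistent fingerprint suggest local exchange, whereas a new peak set suggests refolding.

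4. Choose the point with the greatest imino intensity, probably an acidic one. Treat high pH as corroboration only, because solvent exchange also erases signals there.

5. Compute A/(4a), taking A as the major form's total Hoogsteen imino area and a as its average resolved one-proton area. Use areas because four nearly equivalent protons can share one peak.

6. Look for one H5–H6 TOCSY cross-peak per cytosine. Fewer suggests exchange or overlap. Track guanine H8 shifts with pH to locate the affected quartet.

7. Confirm every quartet by its cycle of H1–H8 NOEs at the chosen pH, resolving overlaps with site-specific nitrogen-15 labels.

The explanation is inferred and rests on little evidence, so your molecule may have a different pH window or none. Carry the acidic count over to pH 7.2 only if step 3 shows that the fold survived.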